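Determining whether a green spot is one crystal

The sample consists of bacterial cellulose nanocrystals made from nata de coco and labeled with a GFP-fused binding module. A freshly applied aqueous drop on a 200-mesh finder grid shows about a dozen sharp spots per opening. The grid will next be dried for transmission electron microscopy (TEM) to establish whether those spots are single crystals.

Remake the grid with gelatin. Crystals in plain water drift and cluster during drying, which spoils the match, while drying before imaging weakens GFP. Blend 0.002 mg/mL crystals 1:1 by mass with 2% gelatin, heat for 15 minutes at 45 °C, and cool. Apply 5 µL, blotting after 2 minutes. Record fluorescence immediately, then examine the dried grid by TEM without rinsing or staining. The crystals should stay put, separated and visible in both instruments. Residual movement is unquantified, so compare each spot's surroundings across the two images.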